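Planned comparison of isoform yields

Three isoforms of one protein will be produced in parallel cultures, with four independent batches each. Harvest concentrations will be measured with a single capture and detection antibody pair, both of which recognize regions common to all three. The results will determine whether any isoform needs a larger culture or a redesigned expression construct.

Each isoform will serve as its own standard. We will purify it from the production host, assign its concentration by A280, and run all three curves together in blank culture medium. One calibrator will suffice only if apparent concentration divided by known concentration stays within 0.8–1.2 for every isoform across dilutions.

Shared epitopes and linear dilution cannot replace this check. An isoform can read severalfold wrong despite both, perhaps because being captured changes its detection site. Cultures and constructs will be changed only for shortfalls that remain with matched standards.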